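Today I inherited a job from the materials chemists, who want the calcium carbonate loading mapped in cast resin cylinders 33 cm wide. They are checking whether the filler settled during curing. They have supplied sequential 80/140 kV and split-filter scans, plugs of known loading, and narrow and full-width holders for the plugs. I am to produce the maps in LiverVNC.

Above all, I must untick the iodine beam-hardening correction, which overadjusts calcium for size. At this width it could leave filler unsubtracted and cut sequential estimates by about a fifth, or send split-filter values to either limit.

I will scan the plugs in both holders, fit low-energy against high-energy HU, and enter each mode's full-width slope before calibrating loading. Widening can lift the sequential ratio yet depress the split-filter one, so I won't guess the bias beforehand. Evidence for this material is slim, so subtracted plugs must match unfilled resin.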